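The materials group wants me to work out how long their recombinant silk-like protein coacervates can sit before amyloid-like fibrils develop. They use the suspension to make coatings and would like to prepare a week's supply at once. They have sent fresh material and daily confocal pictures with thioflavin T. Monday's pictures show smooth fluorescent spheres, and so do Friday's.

I cannot approve a week's storage from those spheres. A dense liquid can make this dye fluoresce without fibrils, and its droplets can look just the same after fibrils have formed. That behaviour is not established for this material, so I need an independent clock.

My main measurement will be fluorescence from the entire suspension. I will mix it with 15 µM dye, seal the plate, and read immediately and every quarter hour at storage temperature, exciting at 440 nm and collecting at 485 nm. Buffer with dye gives me the blank to subtract. For a clear rise, I want the time at which F = (Ffresh + Fplateau)/2, in several batches. Two distinct rises get two half-times. Wells spiked with preformed fibrils should rise sooner.

If electron microscopy also finds new, unbranched fibrils after ageing, I will call it conversion however pristine the spheres look. I must tell the group that fibrils begin forming before the half-time, and that the curve cannot say whether they lie inside the droplets.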